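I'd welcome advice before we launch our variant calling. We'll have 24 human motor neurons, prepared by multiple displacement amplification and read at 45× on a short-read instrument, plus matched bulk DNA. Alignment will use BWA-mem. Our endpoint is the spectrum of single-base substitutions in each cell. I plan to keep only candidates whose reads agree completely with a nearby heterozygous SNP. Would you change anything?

A mutation present before amplification travels with one allele of a nearby heterozygous SNP, while an artifact usually appears on only some copies of that haplotype. This is what makes your filter useful.

Complete agreement becomes costly when the targets are small deletions. In data like yours, it excludes close to a third of phaseable germline deletions, which can justify allowing one reference-looking read and controlling the added false calls in each cell. Your endpoint is single-base substitutions, however. The strict rule was built for those and works for them, so the deletion losses give you no reason to loosen it.

Identify heterozygous SNPs in the bulk DNA, and remove candidates that are inherited variants. Collect read pairs covering both a remaining candidate and a SNP. Keep adequately supported candidates when every informative read on one haplotype carries the new base and none on the other does. Apply your normal quality filters, then tabulate the substitutions by type and flanking bases for each neuron. Go ahead with complete agreement as planned.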